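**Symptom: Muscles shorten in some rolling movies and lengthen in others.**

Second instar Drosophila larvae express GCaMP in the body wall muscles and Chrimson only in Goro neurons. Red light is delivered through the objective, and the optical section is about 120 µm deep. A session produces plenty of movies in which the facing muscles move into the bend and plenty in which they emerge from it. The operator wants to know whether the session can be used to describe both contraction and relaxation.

**Assessment:** This mixture is normal, and the session is usable. A roll carries a wave of contraction around the body, and a section through half the animal shows either the contracting or the relaxing side.

A shortage of relaxing views arises when light through the objective activates nociceptors. Larvae roll toward that input, leaving mostly contracting muscles in view. Here the opsin is confined to Goro command neurons, downstream of the nociceptors, so the trigger supplies no one-sided nociceptive input. There is no reason to change the stimulus or collect a large surplus of rolls.

**Procedure:**

1. Confirm that acquisition ran at about 60 frames per second, which suits a rotation lasting roughly 1.6 seconds.
2. Log the rotation direction and visible phase of every roll in separate columns. Report the totals before discarding poor movies. They need not be equal.
3. Find t0, when the ventral midline of a middle segment is centered, and T, the time until it is next centered. Align the movies using phase = (t − t0)/T.
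4. Process contracting and relaxing views as two sets.
5. Score a muscle as active only if it brightens and shortens. Track a few recognizable muscles and confirm that ΔF/F rises as they approach the bend.
6. Measure onsets in the contracting set and describe lengthening in the relaxing set. Do not assign an offset when a muscle becomes indistinct inside the bend.
7. List any muscle without a signal as undetected in that view, and look for it in the other set.

**Final check:** Homologous muscles should be recruited nearly together across segments. Activity should pass from ventral to dorsal on one side and from dorsal to ventral on the other, with mirrored patterns for opposite roll directions. If so, report both phases as planned.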